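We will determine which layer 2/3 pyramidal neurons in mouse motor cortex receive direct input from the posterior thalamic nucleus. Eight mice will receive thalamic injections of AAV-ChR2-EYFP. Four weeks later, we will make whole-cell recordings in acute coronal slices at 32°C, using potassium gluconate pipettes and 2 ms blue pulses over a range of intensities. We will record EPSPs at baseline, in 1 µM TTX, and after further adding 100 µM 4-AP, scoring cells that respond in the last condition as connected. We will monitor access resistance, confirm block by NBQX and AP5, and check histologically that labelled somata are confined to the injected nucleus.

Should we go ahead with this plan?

The inference depends on thalamic axons being the only light-sensitive input in the slice. Virus could spread into neighbouring motor thalamus, or enter corticothalamic terminals and label deep cortical neurons whose local collaterals would also survive the TTX and 4-AP test. Some serotypes can additionally pass to postsynaptic cells at low levels. Each route, however, would produce labelled somata outside the injected nucleus, which is what the planned histology checks. A recorded cell expressing ChR2 itself would also reveal a nearly instantaneous response that persisted in NBQX and AP5.

Excitation could reach an unconnected neuron through its neighbours at baseline, but TTX removes that relay. Adding 4-AP then lets ChR2-bearing terminals depolarise enough to release glutamate without restoring sodium spikes. Loss of the response in TTX, its return in 4-AP and its block by the antagonists together make a strong case for direct input. Severing the axons in coronal slices is little obstacle, since their terminals remain excitable, and four weeks should allow adequate expression.

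The remaining risk is mainly one of missed connections, because some axons will be uninfected and some dendrites cut. The intensity series and access monitoring reduce avoidable misses, although the connected fraction will inevitably be a lower bound. Potassium gluconate is appropriate for recording EPSPs, and feedforward inhibition is unlikely to conceal them once TTX has silenced the interneurons.

Yes, go ahead as written. The plausible routes to a false connection are already covered by the drug sequence and histology, and further controls are unlikely to change which cells you score as connected.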